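When does a result belong to the stock rather than the experiment?

Hamster cells serve as blanks for particles aimed at the human receptor EGFR. Yet they can take up a little through a receptor, probably because the targeting antibody recognises their own version. Calling that uptake nonspecific inflates the background.

The yeast MLY40α passes for normal but has a broken signalling gene, RIM15. Deleting TPK2 in it removes much of the colony's wrinkling, and one gene gets credit for the loss of two. In both cases, the starting material supplies part of the result.

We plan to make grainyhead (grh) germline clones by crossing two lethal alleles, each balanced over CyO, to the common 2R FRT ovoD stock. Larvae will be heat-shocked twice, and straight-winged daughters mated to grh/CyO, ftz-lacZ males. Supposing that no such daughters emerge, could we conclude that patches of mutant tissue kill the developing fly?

That conclusion treats a ready-made tool as normal at the gene under study. Any defect it brings would be blamed on the treatment.

| Stock | Hidden contribution | Wrongly blamed |
|---|---|---|
| Hamster cells | Their own receptor, probably | Nonspecific uptake |
| MLY40α | Broken RIM15 | One deletion |
| 2R ovoD | Disrupted grh, probably | Induced clones |

This chromosome is lethal over grh alleles even without clones, probably because ovoD is inserted in grh. Without heat shock, expect essentially no straight-winged adults instead of a third.

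Make the clones in hsFLP/+; FRT42D grh/FRT42D ubi-GFP females, heat-shocked as larvae at 37°C for one to two hours on two consecutive days. Mate them to males without GFP and hand-pick GFP-negative embryos before fixation. Because ftz-lacZ may go undetected without maternal grh, missing stripes do not identify zygotic nulls. If far fewer than half stain, validate another marker or report zygotic genotype as unknown.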